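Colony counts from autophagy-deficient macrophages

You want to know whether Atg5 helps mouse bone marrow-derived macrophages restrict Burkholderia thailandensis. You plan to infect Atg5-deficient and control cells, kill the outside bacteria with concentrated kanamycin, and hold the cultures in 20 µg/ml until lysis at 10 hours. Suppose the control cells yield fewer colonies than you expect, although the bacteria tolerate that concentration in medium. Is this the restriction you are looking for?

Remove the holding dose before crediting the macrophages. In these cells, seven hours in 20 µg/ml kanamycin lowers Burkholderia recovery, despite killing few or no bacteria in medium alone. It even makes the more sensitive of two related species look like the poorer survivor, when both multiply similarly without it. Your counts could therefore mix host restriction with drug action, and you cannot assume that the drug's share is equal in both genotypes.

Set up both kinds of macrophage as follows.

1. Infect for one hour at one bacterium per cell.
2. Apply 500 µg/ml kanamycin for two hours, having confirmed that this eliminates your strain in your culture medium.
3. Wash thoroughly and add medium containing no antibiotic.
4. Lyse and plate separate wells at 3 and 10 hours after infection, and divide the later count by the earlier one.
5. Plate the supernatants too. They appear to carry very few bacteria over this period, but nothing now holds back growth outside the cells.

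Judge the contribution of Atg5 by comparing the two genotypes' drug-free growth ratios.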